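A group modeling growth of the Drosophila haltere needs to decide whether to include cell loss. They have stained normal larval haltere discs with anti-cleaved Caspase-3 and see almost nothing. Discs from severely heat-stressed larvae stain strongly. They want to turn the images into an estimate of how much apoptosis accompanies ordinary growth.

The usual approach reads a dark sample beside a bright control as little death, which assumes that the marker detects normal and induced death equally well.

Roughly, labeled area equals dying area multiplied by the fraction the marker detects. The stressed discs show that this fraction is appreciable after injury, but leave its normal value unknown. A small product could thus mean little death or poor detection. Extra discs only measure the same product more precisely.

It follows that the group must vary the marker. In eye discs, anti-cleaved Dcp-1 may reveal normal death that Caspase-3 misses. That evidence is sparse and inconsistent between labs, so halteres need their own comparison.

Stain sibling discs separately with the two rabbit antibodies, starting Dcp-1 at 1:200. Outline matching regions on confocal maximum projections, keep settings and threshold fixed for each marker, and calculate positive pixels divided by total regional pixels. If signal is apoptotic, combined *reaper*, *hid* and *grim* knockdown should nearly erase it. If both stains are blank, both detection fractions remain unknown, so report little detected apoptosis without treating cell loss as proven to be zero.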